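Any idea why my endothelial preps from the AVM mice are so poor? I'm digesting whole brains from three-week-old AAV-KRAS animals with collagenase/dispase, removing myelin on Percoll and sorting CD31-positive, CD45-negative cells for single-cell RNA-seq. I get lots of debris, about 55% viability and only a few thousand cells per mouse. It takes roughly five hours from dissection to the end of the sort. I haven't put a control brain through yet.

My best bet is that five hours of processing is killing the cells, with leftover myelin adding debris. Aim for under three hours. Digest for about 30 minutes at 37°C with DNase I, triturate gently, and keep everything cold afterwards.

If debris persists, try a 20 to 25% BSA spin at 1,000 g for 20 minutes, keeping the pellet. Don't strain before digestion is complete, or you'll discard the vessels. Enrich with CD31 beads to shorten the sort, and use a viability dye, a 100 micron nozzle and BSA-coated tubes.

Run a control littermate alongside, checking viability after each step. If only the AVM brain is poor, suspect hemorrhagic tissue, and perfuse first or collect earlier. Failing that, pool two or three brains and load bead-enriched cells directly.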